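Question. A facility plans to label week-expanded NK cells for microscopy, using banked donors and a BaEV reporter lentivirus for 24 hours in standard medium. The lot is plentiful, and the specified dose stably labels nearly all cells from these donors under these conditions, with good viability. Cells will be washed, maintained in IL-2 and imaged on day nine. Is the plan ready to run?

Model answer. Uptake here relies on a fluid formulated for another purpose, which can leave much of a dose unproductive. Indeed, when BaEV vector is limiting, thickening NK medium to 3 centipoise with methylcellulose raises transduction about five- to eightfold, perhaps by extending receptor contact.

Such a gain matters only if there are unlabelled cells left to reach, or vector that must be saved. This dose already labels nearly every cell, and the supply is ample. The plan is ready, and the facility should transduce in standard medium, wash at 24 hours and image as scheduled.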